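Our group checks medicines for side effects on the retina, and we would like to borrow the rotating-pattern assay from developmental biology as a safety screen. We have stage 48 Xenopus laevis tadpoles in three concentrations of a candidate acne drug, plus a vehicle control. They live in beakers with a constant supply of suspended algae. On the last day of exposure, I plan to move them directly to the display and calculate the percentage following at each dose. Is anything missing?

Add a 24-hour fast at the end of exposure. Tadpoles taken straight from algae are likely to be full, and many may not swim enough to be scored. You could mistake that for retinal damage, or have controls so poor that real damage is hidden.

A day before testing, move every group, including vehicle, into algae-free medium at its usual drug concentration. Stagger the transfers so that all fast equally long. Keep the test dishes free of food too, even if you have seen it supplied in avoidance-learning protocols.

Run three to five animals per dish, record directions after 15 minutes, and repeat with the rotation reversed. Average the two following fractions, then resume feeding.

Report the motionless count at each dose as well. Overall following is the scorable proportion multiplied by the proportion of those that follow, so a drug that merely reduces swimming also lowers it.

The fasting interval is a rule of thumb. Pilot it with vehicle and your highest dose, checking both movement and health.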